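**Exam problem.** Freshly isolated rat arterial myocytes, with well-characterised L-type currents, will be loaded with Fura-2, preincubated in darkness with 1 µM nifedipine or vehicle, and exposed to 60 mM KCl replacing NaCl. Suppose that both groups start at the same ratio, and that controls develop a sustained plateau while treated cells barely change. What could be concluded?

**Answer.** A role is being inferred from a single reagent, which is unsafe if that reagent reaches the readout by another path. Peroxide used to link two channel cysteines, for example, can also inhibit through just one, exaggerating the link's effect. In lung fibroblasts, nifedipine can raise calcium unaided, and the higher baseline or emptier stores can make an agonist response look blocked.

These myocytes, though, are excitable cells with established L-type currents, and depolarisation opens those channels directly. This is the drug's standard use. The matching starting ratios exclude an elevated baseline, and a sustained potassium plateau depends on continuing entry from outside the cell.

The ordinary conclusion therefore holds: the plateau depends largely on L-type channels. Keep the preincubation, and report the percentage reduction against same-day vehicle controls, using coverslips as replicates.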